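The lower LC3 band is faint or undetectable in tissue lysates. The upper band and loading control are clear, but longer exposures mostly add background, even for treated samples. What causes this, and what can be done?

Most likely, LC3-II is being lost during transfer or extraction, although it is also naturally scarce in many fed tissues. Run lysate from cells given 50 µM chloroquine overnight beside your samples. A weak lower band there implicates the blot or antibody, while a strong one points to the tissue preparation or treatment.

1. Small proteins pass through membranes easily. Use 0.2 µm PVDF and 20% methanol without SDS, transferring for 45 to 60 minutes at 100 V. A second membrane behind the first reveals overtransfer. Use a 15% or 4–20% gel and keep the dye front on it.
2. LC3-II is membrane-bound and can be discarded with the pellet. Homogenize in 1–2% SDS, sonicate, heat and load 30 to 40 µg (up to 100 µg for muscle), avoiding repeated thawing. Blot the old pellet to check.
3. Antibodies differ in their recognition of the two forms. Try a knockout-validated LC3B antibody overnight at 4 °C, usually at 1:1,000. For background, block in 5% milk and dilute the secondary further.
4. The treatment may be ineffective in your tissue. Inducers alone may not raise LC3-II because it is also degraded faster, so use a blocker, such as leupeptin for liver or colchicine for muscle. In mouse muscle, 0.4 mg/kg/day colchicine for two days usually works without fasting, but laboratories differ, so check against vehicle in fed wild types. If that fails, add a short, ethically approved fast during treatment, which measures induced flux. Do not raise the dose, since 0.6 mg/kg can be lethal.

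If the band stays faint, enrich membranes by spinning a detergent-free postnuclear supernatant at 100,000 g for an hour and blotting the pellet.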